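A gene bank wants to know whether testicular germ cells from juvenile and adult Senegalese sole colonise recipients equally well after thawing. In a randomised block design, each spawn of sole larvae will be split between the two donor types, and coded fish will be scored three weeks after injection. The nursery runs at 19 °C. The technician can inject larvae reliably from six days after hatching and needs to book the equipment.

**1. Should she book the first day on which she can inject?**

No. She should aim for the start of metamorphosis. Although immature immunity makes younger hosts appealing, she can expect around one positive in four at that transition and only about one in ten or fewer well before or after it. Randomisation cannot repair poor timing, which would leave both groups with few positives to compare.

**2. How does she find the right day?**

At 22 °C, the stage arrives around day 10. Cooler water delays it, so she should consult the nursery's records. Failing those, days ≈ 220 / temperature in °C suggests day 11 or 12. That estimate is untested, so she must inspect each spawn daily and inject both groups when larvae are near 5.2 mm and just starting to transform. An eye beginning to move is acceptable, whereas full settlement is too late.

**3. Would waiting another week be safer?**

No. Incorporation drops again by the end of metamorphosis, possibly because the gonad is only briefly receptive. The precise peak is uncertain, and she could check it by injecting spare siblings on adjacent days.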